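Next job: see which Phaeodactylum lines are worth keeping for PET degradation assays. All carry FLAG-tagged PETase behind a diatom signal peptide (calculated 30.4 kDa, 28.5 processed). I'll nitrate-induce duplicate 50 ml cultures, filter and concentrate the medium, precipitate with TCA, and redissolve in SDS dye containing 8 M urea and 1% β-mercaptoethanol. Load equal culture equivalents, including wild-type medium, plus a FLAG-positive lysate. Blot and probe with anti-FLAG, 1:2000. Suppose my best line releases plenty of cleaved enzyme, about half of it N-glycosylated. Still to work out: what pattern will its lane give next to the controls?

Let's start with what makes a band: the antibody detects the FLAG epitope on anything that reaches the membrane, whether or not it is active enzyme. Removing the signal peptide leaves our tag on a 28.5 kDa protein. N-glycans survive ordinary TCA precipitation, urea and reduction, and each adds roughly 1 to 2 kDa, often somewhat more in apparent size. Glycosylated and unmodified molecules should therefore separate, and we should detect both.

Could something else in the concentrated medium bind anti-FLAG? It could, but to mislead us it would have to be strong, run near our product and be absent from equally loaded wild-type medium. That is unlikely when the enzyme is plentiful. If no PETase were released, our lane would simply resemble the wild type, while the positive lysate would show that detection worked.

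We might also confuse a glycosylated form with the 30.4 kDa precursor from broken cells, since one glycan adds about as much as the signal peptide. But signal peptides are normally removed during entry into the ER, so precursor should be scarce even inside cells. It is very unlikely to supply half the signal in filtered medium.

So we expect a band near 28.5 kDa, plus slower material of roughly equal total intensity. With one occupied site, that gives a close doublet with the upper band around 30 to 32 kDa. With several, we get a higher band, ladder or smear, roughly in the mid-30s to 40s. Wild-type medium should be blank apart from any shared background, and the positive lysate should show its own tagged protein. PNGase F treatment of an aliquot should collapse the upper signal into the lower band. We rank lines on the sum of both forms at an unsaturated exposure, and take the best into PET assays using unprecipitated medium.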